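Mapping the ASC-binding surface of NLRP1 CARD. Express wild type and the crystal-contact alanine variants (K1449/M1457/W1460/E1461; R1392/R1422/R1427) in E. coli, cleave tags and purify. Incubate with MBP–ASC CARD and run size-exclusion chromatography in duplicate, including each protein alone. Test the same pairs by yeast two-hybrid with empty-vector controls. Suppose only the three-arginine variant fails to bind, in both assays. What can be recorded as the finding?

Let's follow the three-arginine variant and ask whether it is still a folded CARD when it meets ASC. It has to fold in E. coli, survive tag cleavage, stay soluble through purification and then pass down a column. If the substitutions had wrecked it, both binding assays could fail for the same reason. But these residues were chosen from crystal contacts, so they are exposed, and alanine is generally comfortable in helices. We might lose a salt bridge or two, whereas abolishing binding by unfolding would require most molecules to lose their structure. We also run the protein alone, where that would usually show up as aggregation, degradation or shifted elution. If it purifies and elutes like wild type, misfolding is an unlikely explanation. In yeast it spends days at about 30 °C and could be less abundant, but that would not explain the failure with purified protein.

Next we ask what it binds along the way. CARDs associate with themselves as well as with partners, and NLRP1 CARD assemblies recruit ASC. The arginines could therefore touch ASC directly or help build the assembly that ASC recognises. Our assays cannot fully separate those possibilities, which limits the structural detail we claim but leaves the requirement for these residues intact.

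With normal behaviour in the protein-alone run, we can record that combined alanine substitution of R1392, R1422 and R1427 abolishes detectable binding to ASC CARD by both size exclusion and two-hybrid, while the K1449/M1457/W1460/E1461 variant retains binding. This implicates the basic patch in ASC association and makes it the likely binding surface, with the other four side chains dispensable under these conditions. We have not shown that each arginine is needed individually or directly contacts ASC.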